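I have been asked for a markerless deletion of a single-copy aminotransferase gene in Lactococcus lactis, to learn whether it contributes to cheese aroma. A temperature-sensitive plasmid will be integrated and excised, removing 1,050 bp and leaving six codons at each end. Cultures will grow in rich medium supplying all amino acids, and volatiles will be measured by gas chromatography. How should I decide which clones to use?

The obvious fear is losing the mutant to an amino acid requirement, but the medium covers that. What needs thought is the reach of my claim: I will edit one position and then say that the entire cell lacks a gene. Whenever verification is confined to the edited position, the same sequence sitting elsewhere goes unseen, because the assay never asks about it.

Flanking primers would tell me about the aminotransferase locus, and drug sensitivity about the plasmid marker. A stray copy, if active, could keep the aroma profile near the parent's, and I would cross a useful enzyme off our list.

Such copies can arise during pMAD deletion in Bacillus subtilis, even when the starting strain has just one. That rests on a brief observation with no known mechanism, and I can't assume that Lactococcus does likewise. Still, my method also uses integration and excision, and a good junction plus vector loss would leave the same gap.

I will therefore purify several independent candidates and require three results. Primers outside the arms must give the deletion product. Backbone primers must give nothing. A pair lying entirely within the 1,050 bp, clear of the retained codons and of sequence shared with other aminotransferases, must also give nothing. For that last reaction I need a positive parent, a clean no-template tube, and an unrelated locus amplified from the same candidate DNA. Any clone with an internal band gets restreaked and extracted afresh, and is thrown out if the band remains.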